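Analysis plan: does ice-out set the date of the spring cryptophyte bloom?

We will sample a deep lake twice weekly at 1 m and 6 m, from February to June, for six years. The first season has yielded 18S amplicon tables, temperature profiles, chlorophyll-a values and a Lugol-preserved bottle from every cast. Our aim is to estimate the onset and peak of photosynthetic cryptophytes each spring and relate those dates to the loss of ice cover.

Bloom dates will come from counts of cells with chloroplasts. Removing the known heterotrophs, CRY1 and Goniomonas, from the reads is insufficient, because other cells without visible plastids appear to be assigned to photosynthetic genera. They can outnumber phototrophs before the bloom, so reads could place onset too early and distort its relationship with ice-out.

1. With each DNA sample, we will keep one aliquot in Lugol's solution. Another will be fixed with Lugol, formaldehyde and thiosulfate, collected on a 0.8 µm filter within 24 hours, and frozen.
2. We will count and measure chloroplast-bearing cryptophytes in settling chambers, including the first season's bottles. Biovolume is concentration times mean cell volume, summed over taxa.
3. We will label separate filter sections by CARD-FISH (amplified fluorescence in situ hybridization) with CryptoB and a CRY1 probe, counterstain with DAPI, and score every positive cell for chloroplast autofluorescence. We will check probe specificity and confirm that known phototrophs still fluoresce after processing.
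4. Plastidic concentration will equal plastidic positive cells divided by all DAPI-stained eukaryotes, multiplied by eukaryotes per milliliter. Repeating this for aplastidic cells and subtracting CRY1 will estimate the heterotrophs that excluding CRY1 misses.
5. For each depth, we will plot plastidic biovolume, with aplastidic cells and reads as separate series, and compare peaks with pigment. No constant correction will be applied to reads, because the plastidic fraction changes.
6. We will define the peak as maximum plastidic biovolume and onset as the first date reaching 20% of it, then regress both dates on ice-out. Years without cell counts will be excluded.

Evidence for the hidden cells is limited, and their taxonomic placement is inferred. Step 4 will show how common they are in this lake.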